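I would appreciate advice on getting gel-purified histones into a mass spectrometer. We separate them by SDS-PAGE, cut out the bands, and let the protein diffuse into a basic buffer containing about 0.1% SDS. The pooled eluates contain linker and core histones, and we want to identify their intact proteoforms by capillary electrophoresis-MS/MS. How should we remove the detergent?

Use trichloroacetic acid (TCA), which preserves H1 in a pellet you can redissolve. The customary acetone precipitation can make H1 undetectable in these eluates and generate peaks spaced by +98 Da that resemble proteoforms. Base probably converts some acetone into protein-reactive products, and neither ice nor a short incubation is dependable protection.

1. Drip in one-third of the sample volume of 100% (w/v) TCA, giving about 25%, and invert.
2. After 30 minutes on ice, centrifuge at 10,000 × g for 10 minutes at 4 °C and discard the supernatant.
3. Wash twice with 500 µL of ice-cold acetone, spinning cold at 16,000 × g for 5 minutes. The pellet's acidity should make this safer.
4. Air-dry for 20 minutes, dissolve in 100 µL of LC-MS water, and vacuum-dry.
5. Only then add 50 mM ammonium acetate, pH 9.

Support for this is mostly qualitative, so process a five-histone standard and compare its bands and spectra with untreated material. Budget for losing up to half across elution and cleanup. TCA favors H1 over H4, so correct family ratios for recovery.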